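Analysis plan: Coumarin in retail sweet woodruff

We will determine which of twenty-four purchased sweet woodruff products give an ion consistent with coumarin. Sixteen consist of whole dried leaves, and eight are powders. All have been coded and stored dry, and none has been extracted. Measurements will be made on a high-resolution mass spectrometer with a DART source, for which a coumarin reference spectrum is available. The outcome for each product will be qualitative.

**Rationale.** Leaves and powders will both be measured inside folded filter paper. Holding a dried leaf directly in forceps exposes it to scorching and can send fragments into the inlet, so whole products share the contamination hazard of powders. Such deposits could create false detections in subsequent products. Paper confines the solids while remaining permeable to desorbed analytes.

**Preparation.** A gloved analyst will form a fresh cone for every run by twice halving a 7 cm qualitative cellulose disc of 80 g/m². Its tip will receive 10 mg of leaf or 20 mg of powder. Closure will rely solely on clamping pressure.

**Alignment.** The outlet will stand 3 cm from the inlet. An open-window printed frame, kept out of the gas, will hold the loaded tip on the central axis. A height stop will fix this position throughout.

**Acquisition.** Runs will last 30 seconds in positive mode under helium at 3 L/min. Leaves will start at 350 °C with a grid voltage of 50 V, and powders at 200 °C with 350 V. Because these values derive from one instrument and may not be optimal, a representative product of each type will first be run in triplicate. Height and temperature will be refined until the target consistently exceeds a signal-to-noise ratio of 3. No exposure will exceed 400 °C or 60 seconds.

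**Controls.** An unloaded cone will be measured under each condition and after every intense response. At those points the analyst will also examine the interface for deposits and the used cone for charring. If a blank shows carryover, work will pause until cleaning removes it.

**Reporting.** A product will be presumptively positive when the expected ion exceeds the threshold and is absent from the relevant blank. Other products will be listed as not detected, since enclosure often lowers sensitivity, particularly for minor ions. Questions about trace content or compliance with a concentration limit will be referred for extraction and LC-MS/MS.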